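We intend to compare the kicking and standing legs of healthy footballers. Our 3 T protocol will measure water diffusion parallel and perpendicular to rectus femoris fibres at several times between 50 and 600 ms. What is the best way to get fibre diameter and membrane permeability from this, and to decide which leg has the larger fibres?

Fit the random permeable barrier model to each leg's averaged perpendicular curve with all three parameters free. Then refit with free diffusivity, D0, fixed at parallel diffusivity, at your fitted fraction of it, and lower still. One setting isn't enough, however sensible its output looks, because excessive D0 shrinks diameters and raises permeability, while insufficient D0 does the reverse. Leave permeability uninterpreted, as it is either unstable or, with the membrane time scale constrained, mostly reflects D0. Name a leg as having larger fibres only if free and fixed fits all agree, and show how the margin changes with D0.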